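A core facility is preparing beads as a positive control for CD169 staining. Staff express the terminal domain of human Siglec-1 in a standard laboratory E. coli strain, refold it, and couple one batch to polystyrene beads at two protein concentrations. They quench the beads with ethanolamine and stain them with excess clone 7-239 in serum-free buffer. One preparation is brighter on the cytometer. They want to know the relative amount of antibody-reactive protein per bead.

**1. Subtract the blank-bead median from each preparation's median, then divide one result by the other. What does this give?**

It gives the relative amount of antibody-reactive domain per bead, which is the answer the facility needs. The blank should be uncoupled, quenched beads stained in the same way. Use single-bead gates and identical settings within the detector's linear range.

**2. When would that reading of 7-239 be misleading?**

It can mislead when cells differ in sialylation, as they do before and after neuraminidase. Neighboring sialic acids on the membrane can mask Siglec-1 from this clone, so removing them increases fluorescence with no added receptor. Clone 7D2 shifts little under those conditions and is the better guide to abundance.

**3. Does that concern change the analysis of these beads?**

It does not. Protein made in standard E. coli carries no sialylated glycans, and neither the plastic nor the quenching agent supplies any. With no tethered sialic acid present, staff can report the simple ratio and conclude that the brighter beads carry more reactive protein.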